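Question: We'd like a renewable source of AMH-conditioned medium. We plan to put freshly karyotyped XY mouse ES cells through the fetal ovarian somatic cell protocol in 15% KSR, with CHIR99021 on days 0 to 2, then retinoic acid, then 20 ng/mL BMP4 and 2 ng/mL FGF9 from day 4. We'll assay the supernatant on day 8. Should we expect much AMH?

Best answer: Loss of the Y chromosome is the familiar fear, but your fresh karyotype covers that. I'd look instead at how an early instruction is ended: you simply stop supplying it. Cells can keep responding after a signal has gone, so a cue needed at one stage may steer a later choice too.

Your early cue is CHIR99021, which activates WNT, a pathway that favours the ovary. Carryover of its effect is a plausible but unproven explanation for a known outcome: this protocol gives Foxl2-high cells with little Amh, even from XY lines. Expect poor conditioned medium, however healthy the aggregates look.

Keep the CHIR99021, since it induces Nr5a1, and add the WNT inhibitor IWR1 at 20 μM on day 4. Leave BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. Although BMP is pro-ovarian in embryos, functional Sertoli-like cells form in its presence once WNT is inhibited. Your 15% KSR works, though 10% is reportedly better. Collect around day 8, and measure secreted AMH against a well without IWR1 before scaling up.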